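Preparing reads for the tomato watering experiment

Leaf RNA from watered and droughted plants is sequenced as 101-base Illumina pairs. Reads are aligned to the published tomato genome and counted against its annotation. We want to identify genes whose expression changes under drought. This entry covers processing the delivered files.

Most people would start with light trimming, and that is right here. Strict trimming is needed for de novo assembly with SOAPdenovo-Trans, which can otherwise miss many genes at k = 25. These reads are counted against an existing genome, so that risk is absent.

1. Remove adapters and trim gently, because this leaves more reads to map.
2. Skip error correction, since it makes little difference to expression counting.
3. Align and count as usual, using identical settings for all samples so that they remain comparable.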